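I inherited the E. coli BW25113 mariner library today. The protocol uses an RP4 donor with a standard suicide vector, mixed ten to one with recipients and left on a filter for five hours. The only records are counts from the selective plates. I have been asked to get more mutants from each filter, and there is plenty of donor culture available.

More donors could make this worse. Our vector has no entry exclusion, so recipients can be mated over and over until they die, and selective plates alone won't reveal that. I'll add trbK within the transposon, with expression signals that work in BW25113, so that cells receiving it resist further mating. A copy confined to the donor wouldn't protect them. I'll run the old and new vectors at 1:1 and 10:1 beside recipients alone, counting survivors and mutants. If trbK restores survival at 10:1 and gives more mutants per filter, I'll switch.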